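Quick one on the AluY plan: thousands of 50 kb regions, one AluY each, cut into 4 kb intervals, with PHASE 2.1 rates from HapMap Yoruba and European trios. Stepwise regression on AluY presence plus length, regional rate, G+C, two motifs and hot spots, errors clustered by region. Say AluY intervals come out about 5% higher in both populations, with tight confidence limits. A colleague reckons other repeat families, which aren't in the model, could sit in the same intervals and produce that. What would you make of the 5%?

The detail I notice is that you're comparing each AluY interval with its own neighbours, with regional rate, G+C, motifs and hot spots already in the model. Repeat families do cluster, but much of that follows base composition over long stretches, which those neighbours share. And the obvious way for a repeat to raise recombination, by carrying a hot spot motif as some THE1 elements do, is largely covered by your motif and hot spot terms.

So an omitted family would have to favour the particular 4 kb containing the AluY and also affect recombination by some route you haven't captured. Its contribution is roughly its difference in prevalence multiplied by its own effect. If it were ten percentage points more common in AluY intervals, it would need to raise the rate by about 50% after all those adjustments. With a more believable 5–10% effect, it would contribute only 0.5–1%. AluY is young and has inserted fairly widely at a short, common target sequence, so I wouldn't expect the very tight pairing needed to make up the rest.

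I'd take the 5% as a small, credible local association, and other repeats are unlikely to explain it away. Report that AluY intervals have about 5% higher estimated historical recombination rates after adjustment in both populations, with the clustered confidence limits. As with any such regression, that describes an association without establishing that the insertion causes it.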